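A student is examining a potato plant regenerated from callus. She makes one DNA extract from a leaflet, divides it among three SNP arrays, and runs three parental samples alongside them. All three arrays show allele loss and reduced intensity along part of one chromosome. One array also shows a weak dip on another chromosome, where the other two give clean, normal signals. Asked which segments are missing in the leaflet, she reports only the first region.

Question 1. When can keeping only shared calls remove a real deletion?

It can do so when replicates come from different plantlets or organs of a cultured line. These may contain different cell lineages, so one intact sample can eliminate a deletion that most plants carry. Such samples need separate comparisons with the parent, followed by genotyping of many plants and tissues.

Question 2. Could that explain the dip on her one array?

No. All three arrays received the same DNA extract. Even if the leaflet contained several lineages, each aliquot would hold them in the same proportions. A dip contradicted by two good measurements of that DNA points to a technical artifact, and her consensus call is right.

Question 3. How should she finish the analysis?

She should check the odd array's quality, average the arrays that pass, and delimit the shared region against the parent. Digital PCR with a parental control can confirm its copy number. She can then report the deletion, with approximate boundaries, for the leaflet she tested.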